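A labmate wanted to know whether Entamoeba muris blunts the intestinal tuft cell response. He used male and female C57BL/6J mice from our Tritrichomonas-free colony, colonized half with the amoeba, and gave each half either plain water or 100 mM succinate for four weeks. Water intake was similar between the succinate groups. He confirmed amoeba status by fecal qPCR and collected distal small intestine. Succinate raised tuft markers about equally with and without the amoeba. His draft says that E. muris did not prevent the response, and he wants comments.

The draft's interpretation stands. Fecal testing becomes a problem when Tritrichomonas supplies the stimulus and equal fecal copies are taken to mean equal colonization, since a competitor can lower cecal burden without visibly changing shedding. These mice have no Tritrichomonas. Their stimulus came from the bottle, and the fecal assay only had to show which animals carried the amoeba. Feces serve that purpose well, so adding a cecal burden measurement would not change his comparison.

I would complete the analysis as planned.

1. Verify that inoculated mice were positive for E. muris and that the others remained negative. Record the result as colonization status.
2. Normalize ileal Pou2f3 and Sucnr1 to a stable reference gene, and express them relative to uncolonized mice on plain water.
3. Confirm that succinate raised these markers in mice without the amoeba, which shows that the treatment worked.
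4. Fit log expression against succinate, amoeba status, their interaction and sex, allowing for shared cages. The interaction estimates how much the amoeba changes the response, so give its confidence interval.
5. Stain a complete roll of distal intestine for DCLK1 and count tuft cells along its full length, with the slides coded. This establishes whether the extra transcripts correspond to extra cells.
6. Present counts and intestinal length for each sex separately. An increase in counts may appear chiefly in females, and lengthening chiefly in males.

If the staining agrees with the RNA, he can write that E. muris did not prevent succinate-induced tuft cell hyperplasia under these conditions. I would add one sentence acknowledging that 100 mM is a strong stimulus and could conceal partial inhibition. Should he want to exclude a subtler effect, he could repeat the comparison at lower concentrations. His present claim is appropriately narrow and can go forward with the samples he has.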